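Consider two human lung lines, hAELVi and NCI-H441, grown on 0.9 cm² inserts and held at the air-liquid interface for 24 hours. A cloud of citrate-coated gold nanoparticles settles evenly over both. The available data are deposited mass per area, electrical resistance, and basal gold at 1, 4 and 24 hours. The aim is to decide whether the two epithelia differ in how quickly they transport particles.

Gold that crosses a culture passes first through its surface liquid and then through its cells. Basal signal reflects both stages, so it compares cells fairly only if the first stage is alike. Yet each line makes its own liquid, in amounts that can differ severalfold.

One microlitre spread over one square centimetre stands 10 µm deep. For volume V in µL and area A in cm², it follows that h = 10V/A µm. Nebulization adds depth n, giving H = h + n. A dose D in ng/cm² then starts at an average concentration C = 10D/H µg/mL. Doubling H halves the concentration and doubles the path, without any change in the cells. The procedure follows from these terms.

1. Obtain h, the crucial unknown. Reserve about ten inserts per line, untouched by assays that add apical liquid. Standardize and time medium removal, and gently scrape off cells beneath membranes with 3 µm pores. At exposure time, collect V without rinsing and report mean depth with its standard deviation. Below about 10 µm, here 0.9 µL, use confocal imaging or state an upper bound.

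2. Obtain n from the measured liquid deposit, and compare H and C between lines.

3. Because high C may favour agglomeration, try several doses. Select a quantifiable one where the translocated fraction is independent of D in both lines.

4. Because stray aerosol also contributes basal gold, wash insert bottoms and move them to fresh plates immediately after dosing.

5. To distinguish the two stages, harvest surface liquid with two rinses, cells, and basal medium separately at early and late times. Compare the total with empty-well deposition, allowing for losses of perhaps a quarter.

6. A liquid-stage delay predicts longer apical retention at larger H, followed by catching up. Test this by matching or varying H and confirming barrier integrity again.

The dilution is arithmetic, but its effect on crossing remains unproven, so no validated formula corrects the curves. It matters less with similar depths or late, low-dose comparisons.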